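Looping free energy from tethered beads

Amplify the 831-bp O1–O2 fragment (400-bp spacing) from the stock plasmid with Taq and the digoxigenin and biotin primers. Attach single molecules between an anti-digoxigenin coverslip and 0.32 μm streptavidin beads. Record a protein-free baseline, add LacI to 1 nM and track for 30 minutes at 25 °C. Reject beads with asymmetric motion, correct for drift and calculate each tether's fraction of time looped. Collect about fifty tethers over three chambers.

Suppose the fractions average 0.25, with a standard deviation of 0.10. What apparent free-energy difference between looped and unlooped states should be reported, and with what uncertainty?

I get looped-to-unlooped odds of 0.25/0.75, so the free-energy difference is kT ln 3, or 1.10 kT. The standard error of the mean fraction is 0.10/√50, about 0.014, and dividing by p(1−p), which is 0.1875, gives about 0.075 kT.

I wonder whether Taq errors matter, since every tether is a single copy. At roughly 2 × 10⁻⁵ to 10⁻⁴ errors per base per doubling over twenty doublings, many 831-bp molecules will carry a change. But the operators total only about 40 bp, so roughly 2–8% would have an operator mutation, and substitutions elsewhere should barely affect a 400-bp loop. Even if every operator mutant stopped looping, the shift would be only about 0.03–0.1 kT, and many would still loop. That is at worst comparable to my error bar and cannot explain most of the spread.

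Is thirty minutes long enough? If a full looping cycle takes roughly one to three minutes, I see ten to thirty cycles per tether. That alone gives a standard deviation of about 0.05–0.08, so much of the scatter could be finite observation time, which my standard error already includes. It also makes me prefer averaging the fractions before taking the logarithm.

Could the repressor run out? A 20 µL chamber at 1 nM holds about 10¹⁰ molecules, against perhaps 10⁵–10⁷ tethers, so DNA binding won't deplete it. Repressor occupying both operators separately does compete with looping, but that is part of what makes this value apparent and concentration dependent.

I would report G(looped) − G(unlooped) = +1.10 ± 0.08 kT, or about +2.7 ± 0.2 kJ/mol, as the estimate and standard error from fifty tethers. The 95% interval is roughly 0.95–1.25 kT, and the value applies to this bead and construct at 1 nM LacI and 25 °C.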